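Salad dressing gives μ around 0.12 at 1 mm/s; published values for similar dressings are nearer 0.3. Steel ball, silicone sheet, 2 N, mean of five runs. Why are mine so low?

Most likely your contact differs from the published ones. Friction belongs to the whole system, and 0.12 is plausible for an oily dressing on steel and silicone. I would check these in order:

- Surfaces and load matter greatly at 1 mm/s. Compare ball material, roughness, elastomer and load, then match the paper's setup, including temperature and any saliva.
- Your dressing may lubricate better, through more free oil or thickener. Run plain oil alongside it, since similar values suggest an oil film.
- Residual oil may be lowering friction. Try a fresh sheet and degreased ball, and see whether your five runs drift downward.
- If the five runs shared one loading, sliding may have merged droplets into an oil film, lowering the mean. If run one is clearly highest, average first runs from fresh loadings instead.

Quickest is to run water on fresh surfaces. It should read far higher, often near 1. If it is also low, check force calibration and the friction calculation. Otherwise, if your runs show no drift, keep your numbers and compare against a commercial dressing on your own rig.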